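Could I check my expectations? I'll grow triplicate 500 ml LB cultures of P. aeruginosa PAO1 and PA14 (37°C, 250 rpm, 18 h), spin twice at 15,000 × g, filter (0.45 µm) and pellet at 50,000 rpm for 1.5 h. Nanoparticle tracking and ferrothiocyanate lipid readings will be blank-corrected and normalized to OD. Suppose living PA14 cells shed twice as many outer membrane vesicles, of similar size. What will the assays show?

I first consider what these assays were built for. Nanoparticle tracking works best on clean particle suspensions, and the ferrothiocyanate assay was developed for phospholipids extracted into chloroform. They assume that the particles are the ones of interest and that the samples give similar colour per unit of lipid. Washed of medium by pelleting, Pseudomonas vesicles fit reasonably well, since they contain phospholipid and are mostly within the tracking size range. The colour response does depend on headgroup, but two strains of one species in the same medium should have similar phospholipids. That affects absolute amounts much more than their ratio.

My more serious question is whether the material came from living cells. Fragments from lysed cells can reseal, pass a 0.45 µm filter and pellet with vesicles. Both assays would register them, and a medium blank would not remove them. How much would it take? If each strain carried debris equal to PAO1's entire true vesicle yield, a twofold difference would shrink to 1.5-fold. Erasing it would require that much extra debris in PAO1 alone. Some lysis certainly occurs, but well-aerated LB cultures at 18 hours are normally largely intact and have been accumulating vesicles throughout growth. I have no particular reason to expect such a lopsided contribution. A background of a fifth of PAO1's yield in both strains would still give about 1.8-fold. Assaying the pellets for succinate dehydrogenase, an inner membrane marker, would help support that interpretation.

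I therefore expect PA14 to give roughly twice the particles per OD unit and roughly twice the lipid signal per OD unit, with overlapping size distributions. Because the vesicles are of similar size, lipid per particle should be about the same in both strains. Any shared background should pull the ratios only slightly below two.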